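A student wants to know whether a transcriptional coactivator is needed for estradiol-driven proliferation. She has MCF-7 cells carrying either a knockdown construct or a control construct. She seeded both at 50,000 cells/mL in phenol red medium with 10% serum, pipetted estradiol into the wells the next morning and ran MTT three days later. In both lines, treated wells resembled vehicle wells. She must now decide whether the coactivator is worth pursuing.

**1. Can she conclude that the coactivator is dispensable?**

No. Her control line showed no response, so the knockdown had nothing to remove. Saturation by background estrogen is an unlikely explanation, since this medium holds only about 7 pM estradiol and phenol red contributes little. More probably, the cells released factors that built up, supported growth and blunted the hormone's effect.

**2. How should she repeat the experiment?**

She should seed near 10,000 cells/mL and allow overnight attachment. She should then remove all the medium and add fresh, warm medium already containing 1 nM estradiol or matched solvent, repeating this every 24 hours in every well. Extra doses, higher doses and top-ups will not substitute, because each leaves the secreted factors behind.

**3. When can she judge the knockdown?**

She can judge it once the control line responds while still subconfluent. For each line, she should calculate (treated − blank)/(vehicle − blank) using its own vehicle, and confirm with cell counts. The benefit of replacement varies among subclones, so she should test several independent knockdown and control cultures.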